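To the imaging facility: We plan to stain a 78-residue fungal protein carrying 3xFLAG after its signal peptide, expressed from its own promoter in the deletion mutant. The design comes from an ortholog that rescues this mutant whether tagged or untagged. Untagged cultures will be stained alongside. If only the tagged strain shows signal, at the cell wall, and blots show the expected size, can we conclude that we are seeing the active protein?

Nonspecific staining is the usual objection, but your untagged cultures cover that. What concerns us is that the evidence for a harmless label belongs to a different carrier. Extra charged residues can disrupt contacts in one protein that they leave alone in its relative. In DNA-binding assays, for instance, one tag can spare an intact protein yet impair a shortened version, probably by covering a backup binding surface.

Your ortholog corresponds to that intact protein, and cannot vouch for the new fusion. You could conclude that the fusion reaches the wall, but calling it active would overstate the result.

The same insertion can leave one small secreted ortholog working and abolish the other's activity without misdirecting it. The reason isn't known. Before booking, please measure rescue in several lines against wild type, mutant and untagged complement, and allow for finding none. Keep the tagged ortholog growing, since we can image it as a stated surrogate. Confirm that location by fractionation and blotting with an antibody against the untagged native protein, including compartment markers and a cell-rupture control.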